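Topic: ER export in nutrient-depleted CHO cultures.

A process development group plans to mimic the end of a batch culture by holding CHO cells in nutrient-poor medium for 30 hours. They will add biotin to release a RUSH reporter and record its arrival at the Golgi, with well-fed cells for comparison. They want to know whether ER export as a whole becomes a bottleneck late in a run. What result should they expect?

The only measure of export here starts with a biotin trigger, in cells that have been short of nutrients for a long time. Arrival time includes biotin uptake and release from the hook, so a late reporter need not mean slow export.

In human RPE1 cells moved fully into EBSS, ManII-SBP-GFP is delayed at 2 and 24 hours. SLF-released ss-DsRed and endogenous ERGIC-53 also slow at first, but are near fed rates by 24 hours. The lasting delay could reflect slower release or a real defect in ManII transport. That pattern does not predict the result for CHO cells in another medium, so treat a misleading RUSH delay as a risk and check it as follows.

1. Prepare fed cells and cells in EBSS for 2 and 24 hours as a starting comparison. Then add the 30-hour process condition, with its own fed control.
2. Release the RUSH reporter with 200 nM biotin and time Golgi arrival.
3. In parallel, release FKBP-aggregated ss-DsRed with 50 µM SLF and time its Golgi arrival.
4. Follow SNAP-tagged endogenous ERGIC-53 as it accumulates at new peripheral sites. This gives a proxy for export with no trigger.
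5. Compare each assay with its own fed value. Do not substitute more RUSH cargoes for steps 3 and 4, because they would share any release problem.
6. If RUSH alone is slow, repeat it with much more biotin in both fed and depleted cells. If the gap closes, release was limiting.
7. If the gap stays, put the same cargo into the SLF system. A delay that moves with the cargo points to a real transport defect. One confined to RUSH points to the assay.

Report a general loss of ER export only if both triggered reporters and ERGIC-53 slow. If just RUSH does, record a delay for that cargo or assay and keep looking for the bottleneck.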